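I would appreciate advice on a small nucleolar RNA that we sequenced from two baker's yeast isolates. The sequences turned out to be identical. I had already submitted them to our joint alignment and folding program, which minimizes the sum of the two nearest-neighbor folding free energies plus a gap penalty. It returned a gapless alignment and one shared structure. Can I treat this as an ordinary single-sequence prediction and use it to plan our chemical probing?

Yes, you can. Identical inputs are a concern when a pairwise stochastic grammar has been trained on diverged homologs. Such a model can apparently learn that conservation signals pairing, and then predict surplus pairs when everything is conserved. The fraction of its predictions that are correct falls, with no more real pairs found.

Your program scores only free energies and gaps, so nothing in it rewards a pair for being conserved. With identical sequences aligned without gaps, each candidate structure scores twice its single-sequence energy. Doubling every energy leaves the ranking unchanged, and the best structure is the ordinary minimum free energy fold under the same parameters and constraints.

Go ahead with the structure you have. Describe it as a thermodynamic prediction from one sequence, since the second isolate contributes no comparative support. Mark the predicted stems and loops, design your probing to cover the molecule, and include the usual untreated control. Then compare the reactivities with the predicted unpaired regions and revise the fold where they disagree.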